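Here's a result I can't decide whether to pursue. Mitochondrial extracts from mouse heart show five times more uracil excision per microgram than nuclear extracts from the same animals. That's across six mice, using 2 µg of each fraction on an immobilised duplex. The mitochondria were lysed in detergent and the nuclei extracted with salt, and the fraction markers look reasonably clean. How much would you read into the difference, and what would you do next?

I'd give it a couple of control experiments, but I wouldn't yet conclude that mitochondria have more repair capacity. Six mice show that the difference is reproducible, but a preparation bias would reproduce just as well.

Unless your buffer contains competitor DNA, my first suspect is a falsely low nuclear reading. At 2 µg of nuclear extract, DNA-binding proteins can probably cover a small amount of immobilised substrate and keep the glycosylase off it. The effect may differ with tissue and substrate amount, so test it.

My next suspect is the extraction. Salt can leave nuclear enzyme behind and inhibit UNG when carried into the assay, whereas detergent releases mitochondrial enzyme efficiently. A microgram also means different things in each fraction, especially as heart nuclei often carry myofibrillar protein that the usual markers miss. Still, a real difference is plausible, because nuclear UNG2 is low in nondividing tissue while mitochondrial UNG1 is well expressed in heart.

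I'd work in this order:

1. Assay both fractions and purified UDG with and without 1 µg/ml herring sperm DNA. If nuclear activity rises, titrate the competitor and use the lowest fully effective amount in all samples and standards.

2. Dialyse or desalt your existing extracts into one buffer, match the detergent, and assay at about 50 to 75 mM salt. Remeasure protein with a compatible assay.

3. Titrate 0.25 to 4 µg with a short time course, and compare initial rates below about 30% cleavage, where activity is proportional to protein. Include a mixture of both fractions, since less than additive activity suggests an inhibitor or covered substrate.

4. Run a matched duplex without uracil, and uracil substrate with Ugi. Mitochondrial nucleases such as EndoG can mimic excision by releasing label, and about 5 mM EDTA without magnesium should suppress them. Uracil-specific activity that survives Ugi is probably SMUG1.

5. Prepare both fractions from three more hearts using the same detergent and salt treatment. Save the pellets and blot for UNG and a soluble nuclear protein to see what stayed behind. A stained gel will reveal heavy actin and myosin contamination.

If the gap disappears with competitor or matched handling, I'd drop it. If it remains severalfold, calculate total activity per gram of heart, corrected for organelle recovery, and compare with liver and a proliferative tissue such as spleen. It becomes worth a project if it goes beyond what low nuclear UNG2 explains, or changes with age or disease.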